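A template-switching assay is meant to count how often a reverse transcriptase jumps from its starting template to a second one, the acceptor. Longer gel bands are scored as successes. Yet jumps to other copies of the starting template give similar lengths, inflating the count until sequencing tells them apart. In general, one position can hold several kinds of molecule.

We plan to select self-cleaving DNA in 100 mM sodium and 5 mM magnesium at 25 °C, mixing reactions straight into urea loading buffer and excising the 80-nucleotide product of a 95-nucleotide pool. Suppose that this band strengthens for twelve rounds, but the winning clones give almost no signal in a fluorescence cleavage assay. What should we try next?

Again position alone defines the product, so anything running alongside it gets counted.

| Switching assay | Selection |
|---|---|
| Jump to acceptor | True cleavage |
| Jump to starting template | Intact, compact strand |
| Switching overstated | Non-catalysts enriched |

Unlike the wrong jumps, these impostors differ in shape, so they can be unfolded. Carried-over salt lets guanine-rich strands fold within minutes of cooling and run fast despite urea.

**Diagnose.** Elute the band, heat it without salt and rerun it immediately. A return to 95 nucleotides shows that it is uncut.

**Restart.** If such strands dominate, go back to an early pool. Each round, add 10 mM EDTA, ethanol-precipitate, wash with 70% ethanol, and dissolve in 7 M urea with EDTA and no added salt. Heat at 90 °C for five minutes and load immediately.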